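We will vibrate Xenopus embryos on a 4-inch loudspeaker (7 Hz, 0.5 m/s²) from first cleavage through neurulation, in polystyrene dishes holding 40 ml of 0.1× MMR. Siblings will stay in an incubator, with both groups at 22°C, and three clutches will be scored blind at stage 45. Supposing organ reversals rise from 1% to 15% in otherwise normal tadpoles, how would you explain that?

A rise from 1% to 15%, scored blind against siblings at the same temperature and seen across the clutches, would be a real effect of the treatment. The exposure covers the stages when the left-right axis is set, and the tadpoles' otherwise normal anatomy argues against general damage.

A loudspeaker also produces magnetic fields, so could those be responsible? The stated acceleration corresponds to only about 0.26 mm of travel, which needs little coil current. Even allowing a generous 0.1 mT alternating field at the dish, the induced electric field at 7 Hz would be roughly 0.1 mV/m, or about 0.1 µV across an embryo. The membrane voltages involved in patterning are tens of millivolts, around a hundred thousand times larger. The permanent magnet's stray field, probably a few millitesla at most, is also far below the tesla-scale fields needed to reorient structures such as the mitotic spindle. Neither is a credible cause of so many reversals.

The motion, by contrast, acts directly and continuously on the embryos and their medium. It could disturb the cytoskeleton during early cleavages, or the later formation and function of the ciliated gastrocoel roof plate, where leftward flow directs left-sided nodal expression. This long exposure does not distinguish between those stages.

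The best explanation is that mechanical vibration disrupts left-right specification, leaving some embryos to orient their organs incorrectly while otherwise developing normally.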